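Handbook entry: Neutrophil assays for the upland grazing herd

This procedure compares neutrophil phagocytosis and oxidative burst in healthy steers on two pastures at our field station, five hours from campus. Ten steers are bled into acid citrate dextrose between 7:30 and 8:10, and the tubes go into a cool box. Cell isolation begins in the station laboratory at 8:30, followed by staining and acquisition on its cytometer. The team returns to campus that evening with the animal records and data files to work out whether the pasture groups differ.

A distant herd causes trouble when whole blood has to make the long journey. Bovine neutrophils enter apoptosis even in chilled, anticoagulated blood, and many preparations fall below 80% viability by six hours. The working limit is three hours from the first bleed to the start of isolation. Here the oldest tube waits one hour and only files travel to campus, so follow the ordinary routine.

1. Bleed the steers at the usual time relative to feeding, alternating between pasture groups. This keeps sampling order from being confused with a pasture effect.
2. Write each bleeding time on the sample sheet and add the isolation start time. The difference documents how long each tube waited.
3. Isolate all ten samples together at 8:30. The whole set is well within the limit, so there is no need for split batches or a courier.
4. Stain an aliquot with a granulocyte marker, annexin V and propidium iodide, and exclude only debris by scatter. Tight gates can hide dying cells, and dye exclusion alone counts early apoptotic cells as alive.
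5. Calculate viability as neutrophils negative for both annexin V and propidium iodide, divided by all neutrophils. Check each preparation against the 80% threshold, since a good average can conceal a poor sample.
6. Run phagocytosis and burst assays promptly with their normal controls. Use the same glucose concentration throughout and report it, because glucose in the medium can raise burst.
7. Acquire all samples with the same instrument settings and back up the files before leaving. The measurements are then complete, and the drive cannot affect them.
8. Analyze the files on campus whenever convenient, applying the same gates to both groups. Make the planned comparison without any adjustment for the journey.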